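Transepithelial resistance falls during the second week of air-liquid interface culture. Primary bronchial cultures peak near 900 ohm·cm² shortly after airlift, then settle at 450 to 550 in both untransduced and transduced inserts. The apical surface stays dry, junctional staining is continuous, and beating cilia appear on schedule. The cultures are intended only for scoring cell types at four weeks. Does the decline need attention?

No, this is normal. Primary bronchial cultures often peak around airlift and then settle as they differentiate and their ion transport and junction properties change. A plateau of 450 to 550 ohm·cm² is healthy, and the dry surface, continuous junctions and timely cilia all indicate an intact epithelium. Since untransduced inserts behave the same way, there is no sign of a vector effect either.

Keep the current medium and feeding schedule, and score at four weeks as planned. Weekly resistance readings are plenty for this purpose. Take them at a consistent temperature and time after adding apical fluid, and remove that fluid promptly afterward.

I would only investigate if resistance kept falling to below roughly 200 ohm·cm², particularly with medium leaking onto the apical surface or visible gaps in the cell layer. If that happens in a single insert, look first for a scratch from an electrode or pipette tip.

For the endpoint, wash the apical surface with warm PBS for about 10 minutes before fixing, since accumulated mucus traps antibody and obscures the cells. Keep the wash gentle and identical across inserts, because rough handling can make goblet cells discharge and lower their apparent number. Count several fields at preset positions on each membrane, as differentiation is often patchy and differs near the edge.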